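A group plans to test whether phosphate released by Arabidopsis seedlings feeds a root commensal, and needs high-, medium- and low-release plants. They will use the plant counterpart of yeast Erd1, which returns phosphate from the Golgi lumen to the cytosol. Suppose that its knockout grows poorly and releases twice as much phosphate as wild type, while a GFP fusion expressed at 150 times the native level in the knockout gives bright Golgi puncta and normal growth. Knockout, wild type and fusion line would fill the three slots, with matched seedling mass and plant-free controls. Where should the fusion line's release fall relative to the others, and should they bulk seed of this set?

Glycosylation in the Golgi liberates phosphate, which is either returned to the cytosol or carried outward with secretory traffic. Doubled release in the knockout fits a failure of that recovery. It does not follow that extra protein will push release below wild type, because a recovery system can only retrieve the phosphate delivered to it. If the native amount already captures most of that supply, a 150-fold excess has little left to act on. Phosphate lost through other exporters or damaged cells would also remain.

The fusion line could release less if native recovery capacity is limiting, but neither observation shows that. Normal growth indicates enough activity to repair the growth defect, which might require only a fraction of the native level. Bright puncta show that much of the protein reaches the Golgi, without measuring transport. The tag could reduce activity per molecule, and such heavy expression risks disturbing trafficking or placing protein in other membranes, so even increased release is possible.

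What would misplaced protein do? If just one percent reached the plasma membrane, it would exceed the whole native amount, yet be easy to overlook beside the bright Golgi. It might take phosphate up, let it out or do nothing, and argument cannot choose among these without knowing the transport mechanism.

The direction comes only from experiment, and the data so far are limited. Heavy overexpression of this protein can raise release to the knockout's level or beyond, even when growth is rescued. Escape through a faint surface pool is a possible cause, although the evidence for that is indirect.

The fusion line may therefore rank above wild type, near the knockout, and the group should not bulk it as the low-release plant. They should first use existing seed to measure release per unit mass from about four small batches of each line, without bacteria, in the intended medium. If the fusion proves high, wild type becomes the low line and the knockout the high one, and the middle slot needs a line whose measured release lies between them.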